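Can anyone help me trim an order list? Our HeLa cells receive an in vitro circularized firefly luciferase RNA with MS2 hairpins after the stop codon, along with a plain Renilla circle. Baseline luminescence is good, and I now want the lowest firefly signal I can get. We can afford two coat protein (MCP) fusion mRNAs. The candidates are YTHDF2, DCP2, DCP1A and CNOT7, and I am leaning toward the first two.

Best answer: A tethered protein can repress a circle that lacks its usual substrate. Order CNOT7 and DCP1A, which can each cut output by about 90% or more without a cap or tail present. YTHDF2 gives under half, though that estimate applies to plasmid-derived circles. Go by measured activity, since inactive CNOT7 still represses and the decapping enzyme DCP2 does not appear to. The evidence is narrow, so check at 48 hours by dividing firefly/Renilla with each fusion by the ratio with Flag-MCP. Expect roughly 0.1 or less.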